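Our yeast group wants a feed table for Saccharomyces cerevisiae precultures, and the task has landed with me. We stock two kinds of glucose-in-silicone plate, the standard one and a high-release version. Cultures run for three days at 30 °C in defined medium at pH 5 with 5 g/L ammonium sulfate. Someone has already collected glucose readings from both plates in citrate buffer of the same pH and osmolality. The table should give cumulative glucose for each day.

What catches my eye is the roughly 75 mM ammonium that the buffer lacks. In standard plates, ammonium lowers detectable delivery until about 20 mM, where it settles at around half, perhaps through a glucose-ammonia reaction within the matrix. My standard-plate column could thus be twofold too high. The high-release silicone is hardly affected by ammonium, acidity or osmolality, so halving both columns would also be wrong.

Nor will I simply halve one. Acidity speeds up the standard plate in ammonium medium, and the two effects may interact, so pH 5 calls for direct measurement.

My plan is to load both plate types with sterile yeast medium at 30 °C, harvest triplicate wells at intervals through 72 hours, and correct volumes by weight loss. For each type, I'll regress glucose mass on time, m = v × t + m0, dropping standard-plate points above about 13 mg. Each keeps its own intercept, since the high-release burst is larger. Table entries beyond the linear range will come straight from measurements.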